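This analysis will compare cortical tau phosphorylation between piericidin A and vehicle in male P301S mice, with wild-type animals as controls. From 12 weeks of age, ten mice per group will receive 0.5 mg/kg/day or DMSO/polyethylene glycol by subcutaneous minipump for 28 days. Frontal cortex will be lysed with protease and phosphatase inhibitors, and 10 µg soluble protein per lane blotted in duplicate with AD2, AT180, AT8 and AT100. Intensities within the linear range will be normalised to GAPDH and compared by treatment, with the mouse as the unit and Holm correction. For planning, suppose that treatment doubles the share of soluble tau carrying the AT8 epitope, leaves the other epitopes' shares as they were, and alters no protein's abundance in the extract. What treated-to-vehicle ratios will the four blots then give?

The treated-to-vehicle ratios in P301S mice should be about 2 for AT8 and about 1 for AD2, AT180 and AT100, with ordinary scatter between animals. Within the linear range, each normalised signal is proportional to the amount of soluble tau multiplied by the share carrying that epitope, divided by GAPDH. Normalising to GAPDH alone could make extra tau look like extra phosphorylation, but that requires a change in abundance, and here both tau and GAPDH are unchanged. A simple rise in tau would also lift all four signals together. We will therefore read a doubling confined to AT8 as a selective increase in phosphorylation at its Ser202/Thr205 epitope.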